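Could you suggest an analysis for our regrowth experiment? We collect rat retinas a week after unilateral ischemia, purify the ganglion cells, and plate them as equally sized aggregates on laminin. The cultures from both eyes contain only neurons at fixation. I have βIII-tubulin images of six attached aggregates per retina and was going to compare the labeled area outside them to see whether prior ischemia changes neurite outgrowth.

Go ahead and compare βIII-tubulin area. That measure becomes misleading with pieces of whole retina, where ischemia increases the outward migration of Müller cells and astrocytes, some of which express βIII-tubulin. Such cultures need GFAP co-staining and counts of GFAP-negative axons at a fixed distance. Yours contain only neurons at fixation in both groups, so there are no glia to inflate the signal.

Code the files so that you cannot tell which eye they came from. Use images taken with the same settings that include the entire outgrowth. Mask each aggregate and any stray cell bodies, subtract background, and apply one threshold rule throughout. Record the positive area that remains.

Average the six aggregates to obtain one value per retina. For each rat, subtract the control value from the ischemic value, and report the mean difference with its confidence interval, using rats as the sample size. Describe the outcome as neurite outgrowth from purified ganglion cells in culture, since it does not demonstrate regeneration in the animal.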